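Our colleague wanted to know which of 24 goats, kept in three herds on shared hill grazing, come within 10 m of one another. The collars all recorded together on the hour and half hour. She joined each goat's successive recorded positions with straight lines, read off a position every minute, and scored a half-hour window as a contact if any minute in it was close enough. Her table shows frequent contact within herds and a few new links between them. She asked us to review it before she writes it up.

Filling in tracks can lower contact rates between herd-mates when each animal is smoothed separately, because the fitted paths can leave the fixes and pull companions apart. Her straight lines, however, pass through fixes taken at the same moments. Every observed contact is therefore still on the minute grid, and its window still counts. Rates can only hold steady or rise, so there are no losses to search for. She should go ahead, divide each pair's contact windows by the days tracked together, and describe encounters between fixes as estimates.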